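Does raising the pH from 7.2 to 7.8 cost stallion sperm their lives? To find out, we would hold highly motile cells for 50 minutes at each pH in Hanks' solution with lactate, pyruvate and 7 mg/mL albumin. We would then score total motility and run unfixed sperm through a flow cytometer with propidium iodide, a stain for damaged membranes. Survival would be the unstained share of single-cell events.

Let V be the living fraction and M the motile fraction. Only living sperm swim, so V must be at least M. Yet for stallion sperm under conditions like these, the live-stained reading falls roughly 20–30 percentage points below M.

The probable, though unproven, explanation is that living sperm preferentially clump. If they reach the single-cell gate at r times the rate of dead sperm, the reading becomes rV/(rV + 1 − V). Purely for illustration, V = 0.8 and r = 1/3 give 0.57. Any effect of pH on r would then look like an effect on survival.

This suggests recording membrane status permanently and separating the cells before counting. Incubate one million sperm with 1 µL of LIVE/DEAD fixable red in 1 mL of Dulbecco's phosphate-buffered saline with calcium and magnesium, for 30 minutes at room temperature away from light. Follow with 2% paraformaldehyde, 10 minutes in 1% Triton X, and Accumax dissociation solution, washing between these. Counting dim cells as living leaves no more than a few points' deficit.

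Compare the live-stained reading with M on a vigorous control, and if it is clearly smaller, process both pH groups this way.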